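A yeast geneticist would naturally assume that a weaker promoter leaks less. Yet I read that GALL, a shortened form of the galactose-inducible GAL1 promoter, leaks more than its parent in raffinose, the sugar used before induction. The truncation probably spoils full repression.

The Ai65F mouse offers a similar surprise. A stop cassette should keep its fluorescent reporter dark until the enzyme Flp cuts the cassette out, but gut blood vessels glow without Flp, for unknown reasons. In both cases, a gene assumed silent is still there to be expressed.

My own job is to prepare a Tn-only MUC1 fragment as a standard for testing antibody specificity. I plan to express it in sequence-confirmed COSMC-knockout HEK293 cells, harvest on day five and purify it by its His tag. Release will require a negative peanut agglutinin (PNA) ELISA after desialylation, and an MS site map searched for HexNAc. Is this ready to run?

I too am counting on silence from an intact gene, and such genes can go on yielding a little product. Mine is C1GALT1, the core 1 synthase. The knockout removes only its chaperone, so some enzyme may still fold, although that explanation is untested. Minor core 1 can turn up by MS in PNA-negative material. My search would miss it, and I might credit Tn with binding that belongs to core 1. Labs differ on whether they find any, so I must check my batch.

Before running, I'll allow Hex1HexNAc1 (+365.1322 Da) alongside HexNAc (+203.0794 Da) on serine and threonine, and inspect hits for the m/z 366.140 ion. Since this standard must lack core 1, I'll also move production to a C1GALT1 knockout and verify that product with the same search.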